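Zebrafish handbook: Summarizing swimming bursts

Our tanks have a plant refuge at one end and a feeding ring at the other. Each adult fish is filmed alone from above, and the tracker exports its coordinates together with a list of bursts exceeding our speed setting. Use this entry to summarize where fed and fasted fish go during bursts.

Fish keep gliding after their speed drops below threshold, so a burst beside the refuge may end at the food.

1. Add roughly 1 s of track before and after each burst to recover departure and arrival.
2. Check that margin against video, because it is borrowed from rodent work.
3. Classify both versions as refuge, ring, both or neither, so hidden crossings become visible.
4. Compare groups both ways, because fish sharing a route can accelerate at different places.
5. Measure speed and duration on the original bursts, because padding distorts them.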